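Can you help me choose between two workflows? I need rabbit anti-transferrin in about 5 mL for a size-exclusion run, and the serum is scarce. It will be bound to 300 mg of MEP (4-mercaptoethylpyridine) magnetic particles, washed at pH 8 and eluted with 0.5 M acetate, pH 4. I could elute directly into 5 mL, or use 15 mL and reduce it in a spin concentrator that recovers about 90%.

Changing the volume also changes how much adsorbent competes for the protein in each millilitre. Any extraction that settles into a partition between two phases recovers a smaller fraction as the receiving phase shrinks, even while the extract looks pleasingly concentrated.

Direct elution puts your particles at 60 mg/mL, against 20 mg/mL in the larger volume. A rough guide to the fraction released is f = 1/(1 + Kc), with c the particle concentration and K about 0.017 mL/mg in your buffer. That gives about half versus three quarters, or two thirds after the concentrator. The shortcut would cost you scarce antibody.

I'd use 15 mL. Don't count on a lower pH to make the small volume work, because particle concentration and acetate strength can outweigh acidification beyond pH 4. Stay with 0.5 M as your starting point, too. The purer eluate from 50 mM can contain under a fifth of the bound antibody, probably because it provides too little buffering or salt.

The formula rests on thin evidence and other labs' results are mixed, so compare both densities on small aliquots by IgG assay and fit your own K. If the difference holds, resuspend fully in 15 mL and mix for ten minutes. Then repeat with another 15 mL, which should bring release to around 90%, and concentrate the pool.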